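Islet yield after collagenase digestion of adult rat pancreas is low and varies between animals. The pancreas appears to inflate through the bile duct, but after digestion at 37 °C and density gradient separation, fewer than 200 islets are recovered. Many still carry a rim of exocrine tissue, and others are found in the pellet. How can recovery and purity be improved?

Underdigestion is most likely, because attached exocrine tissue makes islets dense enough to pellet. Stain some digest and pellet with dithizone: red islets embedded in exocrine tissue confirm it, clean islets in the pellet implicate the gradient, and ragged fragments indicate overdigestion.

1. Check that the splenic tail inflates. Clamp the duct at the duodenum and slowly inject about 10 mL of cold collagenase, watching for leaks.
2. Titrate each enzyme lot. Start around 1 mg/mL collagenase P in HBSS containing calcium, and compare 12, 16 and 20 minutes in a 37 °C water bath. Shake to a fine, sandy suspension, and stop when most islets are free by adding ice-cold HBSS with 10% serum.
3. Wash two or three times and pass through a roughly 500 µm mesh to remove undigested tissue.
4. Drain the pellet well so it doesn't dilute the gradient. Resuspend in 10 to 15 mL Histopaque 1077 per pancreas, overlay with HBSS, and spin at about 900 g for 15 to 20 minutes without the brake. If clean islets still sink, use a denser layer of about 1.10 g/mL.
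5. Handpick from the interface, and keep the pellet until you have counted, since it can be repurified or handpicked.

With consistent rat age and strain, roughly 400 to 800 islets per animal is realistic.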